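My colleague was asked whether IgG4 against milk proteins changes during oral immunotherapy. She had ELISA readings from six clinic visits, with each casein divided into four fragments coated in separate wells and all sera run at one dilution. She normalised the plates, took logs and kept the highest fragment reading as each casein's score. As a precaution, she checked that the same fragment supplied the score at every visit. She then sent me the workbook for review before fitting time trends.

Before fitting anything, she should find out whether each casein's fragments rise and fall together. That means calculating Pearson correlations across visits for every fragment pair in each child, averaging over pairs and children, and comparing with any proteins near background. She should then plot all four trajectories.

Her precaution cannot do this job. A fragment that is already at a plateau when treatment starts can win at every visit while the other three climb beneath it. Her score would then pass the check and miss the response. Raw absorbances will help her judge whether the assay has reached its ceiling.

Wherever a bright, level fragment sits above changing ones, she should add all four log readings and divide by four at every visit. The bright one belongs in that sum, since it may be the strongest real response. This retains three quarters of a rise shared by the others. If the average still looks flat, she should also show the two parts separately.

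Evidence for this masking is narrow, so her plots should decide. With parallel trajectories, her original score is fine.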